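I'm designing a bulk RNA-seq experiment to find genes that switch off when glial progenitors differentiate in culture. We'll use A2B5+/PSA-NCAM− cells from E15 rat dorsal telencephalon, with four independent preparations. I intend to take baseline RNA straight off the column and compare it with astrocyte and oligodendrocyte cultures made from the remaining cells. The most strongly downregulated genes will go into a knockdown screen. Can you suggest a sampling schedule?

The most important change is to move your baseline. Some neurons in this tissue express A2B5, so expect around three quarters of the cells leaving the column to be βIII-tubulin+. As those neurons are lost or diluted, their transcripts will look like genes switched off by differentiation, and you would spend your screen on them. Extra washing won't help, because the beads bind these cells specifically.

Use this schedule for each preparation.

1. On day 0, do the magnetic sort and plate on fibronectin/laminin. Use DMEM-F12 with Bottenstein–Sato additives and 10 ng/mL bFGF. The neurons fare badly in this medium, but survive if you use PDGF-AA instead.

2. Expand until day 7, passaging twice along the way.

3. On day 7, stain a sample. Expect βIII-tubulin to be undetectable and A2B5, nestin and Sox2 to remain. Should you still see neurons, I would try a further passage first and shift the later dates.

4. Replate in bFGF for two days, and harvest baseline RNA on day 9.

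5. That same day, move sister wells into 2% FBS for astrocytes, or into 1 ng/mL PDGF-AA with 49 nM T3 and 45 nM T4 for oligodendrocytes. Include spare wells for staining.

6. Alongside them, test glial restriction in 10 ng/mL NT-3 with 100 nM retinoic acid. Arrange a fresh dissection to supply unsorted cells as the positive control.

7. On day 15, harvest RNA from both glial cultures and stain the spare wells for GFAP and GalC respectively. In the NT-3 condition, expect neurons from the unsorted cells alone.

Describe the starting cells as culture-selected progenitors, and choose your knockdown candidates from the genes that fall between day 9 and day 15, paired within each preparation.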